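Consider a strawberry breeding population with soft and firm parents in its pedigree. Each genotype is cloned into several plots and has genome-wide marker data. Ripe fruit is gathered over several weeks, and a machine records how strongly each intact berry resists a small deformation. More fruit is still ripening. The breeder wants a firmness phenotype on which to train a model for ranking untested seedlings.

Train the model on separate nine-point hand scores for skin and flesh, and keep the machine reading secondary.

To see why, approximate a reading as C = aS + bF + N, where S is skin strength, F is flesh firmness, a and b are positive weights, and N collects size, turgor and error. An allele with tissue effects s and f shifts C by as + bf. Opposite effects can cancel, and variation in N obscures what remains. Yet C still correlates with both tissues, so correlation cannot validate it.

Recovering s and f requires two observations. Have jointly trained assessors rub the skin and gently squeeze the flesh of freshly picked berries. Since days and people add variation, fit each trait as score = genotype + date + assessor + error, with genotype fixed and date and assessor random.

This account of C is untested, so check the outcome locally. Calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number, and cross-validate genomic predictions. Retire the scores only if the machine does at least as well on both.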